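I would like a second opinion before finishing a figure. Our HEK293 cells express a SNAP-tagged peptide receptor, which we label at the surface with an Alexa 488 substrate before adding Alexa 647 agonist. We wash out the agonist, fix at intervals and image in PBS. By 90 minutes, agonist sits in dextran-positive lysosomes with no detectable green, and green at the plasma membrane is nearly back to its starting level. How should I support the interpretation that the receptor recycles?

Your interpretation is reasonable, and a standard recycling analysis will test it. Lysosomes that lack green deserve suspicion when the colour comes from GFP, which is quenched by acid and can remain masked after fixation. Yours comes from covalently attached Alexa 488, which stays bright across the pH range of endosomes and lysosomes. You can use the dishes as prepared.

For each time point, draw a plasma membrane region and a lysosomal mask based on dextran. Quantify both dyes in each after background subtraction, with the same microscope settings throughout. Include labelled cells without agonist to establish baseline traffic, and untransfected cells exposed to substrate to assess nonspecific labelling.

Plot surface receptor alongside lysosomal agonist. Provided that you washed away free substrate before stimulation, newly made receptor is unlabelled, so a fall and recovery in surface green tracks the return of the original pool. If that pattern holds across independent repeats, conclude that most labelled receptor recycles while agonist continues to lysosomes. Describe lysosomal receptor as not detected.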